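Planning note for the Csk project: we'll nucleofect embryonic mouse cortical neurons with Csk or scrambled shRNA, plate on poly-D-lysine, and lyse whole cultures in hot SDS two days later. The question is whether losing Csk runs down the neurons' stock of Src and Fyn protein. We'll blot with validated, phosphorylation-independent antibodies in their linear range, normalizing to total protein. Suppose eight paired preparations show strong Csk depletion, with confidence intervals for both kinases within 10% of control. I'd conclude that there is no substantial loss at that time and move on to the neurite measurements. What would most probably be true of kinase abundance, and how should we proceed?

There is a good reason to have expected a loss. Removing Csk relieves inhibitory tail phosphorylation of Src and Fyn, and the activated kinases can promote their own ubiquitination and degradation. So I want to see whether anything could make a real decline look flat on your blots.

Active kinases can move into adhesions and other poorly soluble compartments, but hot SDS on whole cultures should recover those pools. Their changing phosphorylation could alter antibody binding, but your validated antibodies remove that concern, and linear detection with total protein normalization deals with saturation and a shifting housekeeping control.

Next I wonder what the culture does during those two days. If depleted neurons died, or untransfected neighbours outgrew them, normal cells could supply the signal. Those cells would also supply Csk, however, and you see strong depletion in the same lysates. Glia should contribute little to embryonic cortical cultures this young. Altered neurite growth might change total protein per cell somewhat, but it would be quite a coincidence for that to cancel a large loss of both kinases across eight preparations.

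That leaves timing. Csk takes time to disappear, so the kinases may have been activated for only part of the interval, and synthesis could be offsetting faster degradation. Either possibility is compatible with your claim, which concerns the stock present at two days. Your intervals also exclude a substantial decrease, which says more than a nonsignificant difference would.

Given those results, I would be fairly confident that Src and Fyn abundance really is within about 10% of control at that time. Record the conclusion as you have worded it and go on to the neurite measurements.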